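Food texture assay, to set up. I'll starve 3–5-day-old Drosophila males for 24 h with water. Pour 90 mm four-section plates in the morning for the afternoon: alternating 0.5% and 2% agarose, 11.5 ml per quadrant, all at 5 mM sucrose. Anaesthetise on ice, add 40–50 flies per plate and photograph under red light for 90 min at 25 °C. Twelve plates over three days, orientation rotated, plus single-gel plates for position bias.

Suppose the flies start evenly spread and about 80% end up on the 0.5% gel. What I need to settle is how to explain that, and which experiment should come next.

If I explained this wrongly despite even single-gel plates, the likeliest cause would be something that changes along with stiffness. Softer gel might yield sugar solution more readily, so hungry flies could stay because it tastes sweeter or feeds them better. Position controls cannot see that. Still, both gels hold 5 mM sucrose, there is no gradient to drive mixing, and sucrose moves almost freely through either. Easier ingestion could contribute, but I doubt that a sweetness difference explains a four-to-one split.

I also wonder about moisture or trapping. Both gels are about 98% water or more and freshly poured, so humidity should barely differ. Flies can ordinarily walk on 0.5% agarose, and the photographs should show whether they keep leaving and returning.

I would read the result as a preference for the softer feeding substrate, with an index of about 0.6, probably sensed by touch. Next I would repeat the assay while silencing the mechanosensory neurons of the taste sensilla, for example with a nompC driver, alongside parental controls. I would check walking and sucrose choice at equal stiffness in the same flies. A fall towards 50% with those abilities intact would support mechanosensation over sugar access.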